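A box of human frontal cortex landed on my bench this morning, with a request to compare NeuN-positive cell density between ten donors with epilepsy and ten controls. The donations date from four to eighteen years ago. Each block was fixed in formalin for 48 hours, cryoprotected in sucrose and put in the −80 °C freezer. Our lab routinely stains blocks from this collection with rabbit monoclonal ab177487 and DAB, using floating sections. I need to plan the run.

Eighteen years and ab177487 make me pause. When cortex sits in formalin for five years or more, that antibody can miss most neurons, and ab104224 becomes the better starting point. Such storage can also dim Iba1 and Nissl while enhancing GFAP. Those effects vary between labs and need checking locally.

But these blocks all left fixative after two days. They spent their years frozen, so there was no prolonged fixation, and the groups had identical exposure. I have no reason to replace the antibody, and no variation in fixation time to adjust for. I will use our normal procedure.

1. I will have the blocks coded so that I am blind to diagnosis, with patients and controls spread evenly across staining batches.
2. I will cut 50-μm sections from the same cortical region and take a regularly spaced series from a random start.
3. I will carry out our usual retrieval, quench endogenous peroxidase, permeabilize and block in serum.
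4. I will incubate in ab177487 at our established dilution and time. Every batch will include a known positive section and one without primary antibody, as always.
5. I will apply biotinylated anti-rabbit IgG and then avidin-biotin complex, washing between steps, and give all sections the same time in DAB.
6. After mounting, dehydrating and coverslipping, I will check that the controls behaved and that neuronal nuclei are clear throughout the gray matter. I will recut any torn or folded sections.
7. I will count with one set of sampling rules, calculate a single density per donor, and compare groups with the usual attention to age and sex.

The report will state the 48-hour fixation and frozen storage. I can book the cryostat for tomorrow and use the antibody we already have.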